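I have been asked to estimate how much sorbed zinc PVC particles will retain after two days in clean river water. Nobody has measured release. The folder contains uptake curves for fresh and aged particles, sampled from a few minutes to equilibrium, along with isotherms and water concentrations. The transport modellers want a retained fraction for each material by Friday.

My forecast hangs on k, since first-order release into clean water leaves a fraction exp(−kt). Any error goes straight into the exponent.

I cannot just fit uptake with an exponential through zero. Fast entry during diffusion-layer formation could inflate k severalfold without spoiling the fit, and I would predict nearly clean particles that really still carry zinc. I might even misjudge which material retains more.

First I will check for linear partitioning and depletion under 10%. Then I will drop (0,0) and estimate k, plateau qe and early uptake q0 from q = qe − (qe − q0)exp(−kt).

Those values will seed dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrated from zero with everything positive. I need several guesses for the relaxation time τ, each with initial rate r0 ≈ q0/τ. If this dependably clears the early residual pattern, I will take its k. If neither model wins, I will send both retention estimates as a range.

Independent support for this approach is limited, so I will also request a direct release measurement.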